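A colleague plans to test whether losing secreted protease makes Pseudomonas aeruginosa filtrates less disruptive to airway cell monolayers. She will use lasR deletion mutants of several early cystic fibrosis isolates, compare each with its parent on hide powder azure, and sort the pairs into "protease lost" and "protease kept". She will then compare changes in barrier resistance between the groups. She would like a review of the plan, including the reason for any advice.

The sorting step should change, because the whole barrier comparison depends on it. In some such backgrounds, hide shows no loss for a mutant whose casein and elastin degradation have dropped sharply. Deficient mutants could fill her "kept" group and make protease seem irrelevant to the barrier.

That hide misses these losses is established, as is the ability of either casein or elastin to reveal them. Why it misses them is unknown. The advice rests on how the assays behave, and there is no mechanism from which to predict the affected isolates. A working reference pair cannot vouch for hers.

She should normalize filtrates for harvest OD600 and follow an established Elastin-Congo Red protocol, comparing each mutant with its parent. Heated filtrate provides an inactive control, and parent dilutions confirm that the reading tracks falling activity. Elastin mainly reflects LasB, so milk agar is the choice if she wants several proteases represented.

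Hide is acceptable only for pairs in which it matches the loss on milk agar under her conditions. She should form the groups from casein or elastin results and label them by that substrate.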